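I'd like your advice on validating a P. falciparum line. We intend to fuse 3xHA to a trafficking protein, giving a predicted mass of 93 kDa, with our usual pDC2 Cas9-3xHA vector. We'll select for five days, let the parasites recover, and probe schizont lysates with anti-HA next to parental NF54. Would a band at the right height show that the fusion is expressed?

Parasites edited this way can keep producing Cas9-3xHA once the drug is gone, and it gives anti-HA bands at about 168 and 95 kDa. NF54 has neither, so you could see your expected result even if tagging failed.

Add a third lane containing a line in which that same Cas9 is the only HA-tagged protein. Image the full blot and make sure this lane shows the 168 kDa band. If your candidate overlaps its lower band, try a longer run first. Call the fusion expressed only when you see a band that both control lanes lack.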